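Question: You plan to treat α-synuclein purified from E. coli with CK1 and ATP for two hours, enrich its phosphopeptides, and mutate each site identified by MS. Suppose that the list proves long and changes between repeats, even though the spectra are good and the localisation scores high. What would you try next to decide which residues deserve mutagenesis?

Model answer: The list treats detection after a treatment as proof of production by it. A sensitive method also catches traces from other sources, and faint ones drift in and out of view. The variable sites could therefore be either weak CK1 targets or background. Pooling more kinase runs would accumulate both, and waste mutants.

Bacterially expressed α-synuclein can give intermittent phosphosites without added kinase, sometimes half of those found. The source is unknown and other laboratories' results are mixed, so this batch must be tested.

I would incubate it with ATP, with and without CK1, at least in triplicate, keeping digestion, enrichment and MS identical and injecting controls first. I would tabulate each site's detections, then compare peak areas from every run, normalised to spiked β-casein. Only sites that rise reproducibly above the controls would go forward to mutagenesis.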